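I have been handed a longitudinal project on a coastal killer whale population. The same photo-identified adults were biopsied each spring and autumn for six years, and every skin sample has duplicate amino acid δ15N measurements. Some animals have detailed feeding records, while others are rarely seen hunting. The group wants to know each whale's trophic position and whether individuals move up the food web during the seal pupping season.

First I need to test a proline-based estimate on the whales with feeding records: TP = 1 + (Pro − Phe − 3.1)/4.5, using proline and phenylalanine δ15N. It should land near one plus the diet-weighted mean trophic position of their prey. It is plausible for Norwegian killer whale skin, but results elsewhere are mixed and species can be misranked. If it misses badly here, I won't rely on it.

Repeated sampling cannot rescue the familiar glutamic acid–phenylalanine equation. That gap widens less per trophic step than assumed, so every visit would read about two levels low.

My absolute values will be uncertain by roughly 1.5 levels. Much of that error is shared, so I will keep comparisons to skin from this population.

A few seal meals probably won't register in TP, and threonine is no dependable substitute. For those I'll cluster untransformed Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser values with Euclidean distance and complete linkage, naming clusters from the known feeders. Each biopsy speaks only for the preceding months.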